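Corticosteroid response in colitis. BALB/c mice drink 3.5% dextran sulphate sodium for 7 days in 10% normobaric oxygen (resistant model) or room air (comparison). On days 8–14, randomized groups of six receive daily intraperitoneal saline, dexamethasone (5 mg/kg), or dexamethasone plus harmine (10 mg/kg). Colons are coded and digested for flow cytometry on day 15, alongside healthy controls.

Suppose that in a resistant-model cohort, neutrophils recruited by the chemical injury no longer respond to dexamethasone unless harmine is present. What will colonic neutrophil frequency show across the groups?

The first thing I'd weigh is whether hypoxia adds an injury of its own that merely looks like resistance. Breathing 10% oxygen halves the inspired supply and could aggravate barrier damage, but a week of 3.5% DSS, which erodes the epithelium and admits bacteria, should be much the larger neutrophil stimulus. Hypoxia also ends about eight days before harvest, whereas tissue neutrophils last roughly one to a few days. To mimic resistance, a separate hypoxic injury would have to keep recruiting most of the neutrophils through a week in room air and itself be insensitive to steroid. That is unlikely, and all three resistant-model arms share the exposure.

The same turnover raises the question of whether any signal will remain on day 15, since BALB/c mice recover fairly well after DSS withdrawal. However, recruitment continues while erosions heal, which takes roughly one to several weeks. I'd expect counts to be past their peak but still several times the healthy level, enough to show a reduction.

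Frequency also depends on the denominator. A week of dexamethasone at 5 mg/kg will deplete lymphocytes and eosinophils. As a rough illustration, losing a third of the other leukocytes turns 10% neutrophils into 14% with no change in their number. That could lift the dexamethasone arm above saline and blunt the apparent room-air response, but it applies with and without harmine. Counting beads would let you check neutrophils per colon.

On your supposition, resistant-model mice should show elevated neutrophil frequency with saline, a similar or somewhat higher frequency with dexamethasone alone, and a clear fall towards healthy levels with dexamethasone plus harmine. In room-air mice, assuming their colitis is steroid-responsive, dexamethasone alone should lower it, with little further benefit from harmine. Healthy controls should be lowest.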